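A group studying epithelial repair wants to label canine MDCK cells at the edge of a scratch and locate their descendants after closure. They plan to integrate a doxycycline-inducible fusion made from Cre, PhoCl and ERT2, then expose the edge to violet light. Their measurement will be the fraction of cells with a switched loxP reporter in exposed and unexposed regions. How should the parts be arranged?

Start with N fusion molecules per cell. If each needs k independent cleavages, each with probability p, light releases Npᵏ enzymes. Meanwhile, dark recombination grows roughly with NLt, where L is the escape rate of intact fusion and t is how long it is present.

A second ERT2 lowers L. Placing it on the opposite end of Cre with its own PhoCl, however, makes k equal to two. For an illustrative p of 0.2, release falls fivefold. The scratch edge could then turn red yet never recombine.

We want two anchors with k equal to one, which gives Cre-PhoCl-ERT2-linker-ERT2. Use a glycine-serine linker of about seven residues and full-length Cre with its N-terminus free. That also covers the possibility that truncated Cre explains the flanked layout's failure, a question that remains open.

To reduce N and t, choose low expressers, give roughly 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly. Check the prediction in MDCK cells by comparing lit and dark reporter switching after five to six days.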